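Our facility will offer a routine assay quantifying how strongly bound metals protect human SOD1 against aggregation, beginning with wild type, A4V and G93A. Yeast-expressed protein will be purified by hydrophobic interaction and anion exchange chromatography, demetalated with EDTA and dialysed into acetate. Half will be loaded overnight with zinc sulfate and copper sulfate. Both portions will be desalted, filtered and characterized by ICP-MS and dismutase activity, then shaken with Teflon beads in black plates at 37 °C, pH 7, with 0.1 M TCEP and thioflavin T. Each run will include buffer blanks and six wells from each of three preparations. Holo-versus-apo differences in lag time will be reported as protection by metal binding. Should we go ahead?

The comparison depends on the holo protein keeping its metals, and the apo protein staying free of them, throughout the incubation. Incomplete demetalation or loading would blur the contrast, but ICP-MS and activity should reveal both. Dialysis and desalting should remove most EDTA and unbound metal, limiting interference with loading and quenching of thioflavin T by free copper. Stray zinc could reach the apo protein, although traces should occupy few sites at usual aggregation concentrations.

But are bound metals the only difference between the two portions? Both meet the same TCEP and beads, whereas only one spends a night with copper sulfate, presumably in air. Copper catalyses thiol oxidation, and all three SOD1 forms have two free cysteines per chain, including the exposed Cys111. Oxidation to sulfinic or sulfonic acid would survive both desalting and TCEP.

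Such protein could still hold its metals and be fully active, so neither planned check would notice. Yet altered cysteines and added charge could change how it aggregates. A long lag, or no aggregation at all, might then be credited to metals when it partly reflects covalent damage, and all three preparations would share the error.

I would hold the launch for two additions. Count free thiols in as-isolated, apo and reconstituted protein, using 3 mM maleimide-PEG in 1% SDS followed by a gel. Also include as-isolated protein, with its metal content measured, in the plate. Credit the holo delay to metals only if thiols are preserved; otherwise report as-isolated versus apo, stating the actual occupancy.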